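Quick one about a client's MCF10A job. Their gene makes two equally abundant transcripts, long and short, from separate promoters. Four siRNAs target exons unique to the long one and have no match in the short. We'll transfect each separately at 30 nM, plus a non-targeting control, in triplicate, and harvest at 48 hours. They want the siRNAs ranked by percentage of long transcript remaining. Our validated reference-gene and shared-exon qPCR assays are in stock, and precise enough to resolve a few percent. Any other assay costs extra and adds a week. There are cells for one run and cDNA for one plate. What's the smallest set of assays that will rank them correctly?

The shared-exon assay reads long plus short, so a fall to 60% of control would imply 20% of the long transcript remaining, provided the short one stays put. But you would get the same reading with 40% of the long remaining and the short down by a fifth. What matters is whether anything you know separates those cases.

Precision isn't the main obstacle. Subtracting the short transcript doubles the error, but a few percent doubled would still distinguish reasonably different siRNAs. Direct cleavage of the short transcript is also unlikely, given that none of the four matches it.

Indirect changes are harder to exclude. Losing the long product could feed back on the short promoter. If that response simply tracked knockdown, it might preserve the order while distorting the percentages. However, each siRNA also has its own seed-driven off-targets, quite plausible at 30 nM, and these could shift a separately regulated promoter by different amounts. The non-targeting control has a different seed, and triplicates would just reproduce the bias. A 10% change in the short transcript becomes a ten-point error in long transcript remaining, easily the gap between two good siRNAs.

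Nothing in the shared-exon data would reveal this, and your only plate would be spent. Measuring the long transcript directly removes the assumption and makes the shared assay unnecessary. Fifteen samples with two assays in technical triplicate take 90 wells, leaving six for negative controls.

Run two assays: your reference gene and a new, validated long-specific assay spanning a junction absent from the short transcript. Accept the cost and the extra week, and hold the cDNA until it arrives. Movement of the short transcript is only a risk, but it could reorder the siRNAs undetected. I'm confident this pair will rank them correctly, apart from near ties.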